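Native gels are meant to show whether a protein complex is whole. I read that a weakly associated one, cross-linked with DSSO, can split on the gel while staying assembled in solution, possibly because modification weakens a contact that electrophoresis then breaks. So handling can create the very deficiency that gets reported.

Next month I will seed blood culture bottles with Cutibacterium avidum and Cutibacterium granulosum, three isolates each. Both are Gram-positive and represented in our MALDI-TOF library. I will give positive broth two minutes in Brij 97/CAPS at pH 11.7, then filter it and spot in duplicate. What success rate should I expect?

I also have a chemical treatment followed by a separation. The buffer might weaken my cells, and filtration then remove the remains, leaving me to call these species hard to identify. The resemblance is only one of pattern, and gives me no rate.

I do know that this preparation can prevent identification of their thick-walled relative C. acnes, and often of Neisseria meningitidis, reportedly by lysis. Other labs disagree among themselves, and neither kinship nor wall type settles my case. I will confirm that colonies identify, and include Escherichia coli bottles as controls. For each species that keeps failing, I will filter equal blood-free portions after buffer or saline, then compare spectra and microscopic counts.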